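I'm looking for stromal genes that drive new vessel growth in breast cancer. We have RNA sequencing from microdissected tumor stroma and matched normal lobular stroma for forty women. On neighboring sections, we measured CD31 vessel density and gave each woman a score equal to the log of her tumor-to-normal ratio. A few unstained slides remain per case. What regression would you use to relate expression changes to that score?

I would secure the score before fitting anything. In normal lobules, a majority of capillaries can stain for CD36 yet appear negative for CD31 and von Willebrand factor. Tumor vessels mostly have CD31 and lack CD36. Your score could therefore rise without any added vessels, and your top genes might track marker expression.

Start with a few pairs, since this finding has not been consistent between laboratories. Stain CD36, CD31, and vimentin together, with no-primary controls for thresholds. Vimentin helps eliminate CD31-positive plasma cells. Ignore adipocytes, and verify that structures showing only CD36 hold red cells in single file, have laminin around them, and join CD31-positive vessels.

If such capillaries are common, restain the cohort. Outline the compartments you sequenced and compute density as (CD36-only + CD31-only + double-positive vessels) / area, treating pericytes as part of their vessel. Rebuild your log ratios from these totals.

Then regress each gene's paired log expression change on the new score, adjusting for batch and controlling the false discovery rate. Model the change in CD36-only share separately, to distinguish associations with vessel number from associations with vessel phenotype.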